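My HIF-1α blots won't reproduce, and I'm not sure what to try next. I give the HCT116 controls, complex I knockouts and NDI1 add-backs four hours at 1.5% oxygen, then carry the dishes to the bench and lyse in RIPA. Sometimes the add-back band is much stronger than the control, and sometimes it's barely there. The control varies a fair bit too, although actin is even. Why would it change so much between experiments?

The likeliest cause is reoxygenation on the way to the bench. HIF-1α has a half-life of about five minutes in air, so harvest order can change the result while actin stays even.

1. Lyse inside the chamber if possible. Otherwise, put dishes straight on ice and scrape into 2% SDS buffer within a minute, then heat and sonicate, which also improves nuclear extraction.
2. Match confluence (about 60%) and medium depth, since respiring controls and add-backs deplete local oxygen more than knockouts do.
3. Equilibrate the medium overnight at 1.5%, because degassing takes hours.

To confirm, lyse identical dishes after 0, 5 and 10 minutes in air, with a positive control (1 mM DMOG, four hours). If immediate lysates still vary but DMOG doesn't, check the chamber's seal and oxygen calibration.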